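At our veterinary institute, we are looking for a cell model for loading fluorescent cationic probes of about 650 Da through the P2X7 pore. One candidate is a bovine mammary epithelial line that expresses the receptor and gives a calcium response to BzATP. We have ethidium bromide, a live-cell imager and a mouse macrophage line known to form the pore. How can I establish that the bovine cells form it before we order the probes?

Most people would first count ethidium-positive cells and accept a match with the macrophages. Yet that match can occur in cells that exclude bulkier cations, potentially including your probes.

Buy the larger dye TO-PRO-3 too. Follow each dye separately in both lines for at least 20 minutes, including vehicle, BzATP, and BzATP with a selective blocker. Compare positive fractions and first-entry times to expose any delay. Blocker-sensitive uptake of both dyes supports the pore. If the bovine cells take only ethidium while the macrophages take both, hold the order, because the pore remains undemonstrated.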